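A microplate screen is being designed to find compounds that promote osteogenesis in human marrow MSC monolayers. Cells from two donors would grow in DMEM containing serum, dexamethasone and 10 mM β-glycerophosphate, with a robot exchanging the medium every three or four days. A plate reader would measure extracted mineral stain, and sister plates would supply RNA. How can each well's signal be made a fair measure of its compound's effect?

Use 3 mM sodium phosphate, adjusted to pH 7.4 by mixing its monobasic and dibasic solutions, in place of β-glycerophosphate.

To see why, let P be free phosphate at time t after an exchange. Roughly, P = P₀ + (h − u)t, where P₀ is the fresh medium's level, h the hydrolysis rate and u the removal rate. Every exchange returns P to P₀. Since h varies by donor and rises with differentiation, a compound that advances differentiation also raises its own well's dose, which shifts markers and mineral. Sodium phosphate eliminates the supplement's dependence on h and keeps P near 4 mM.

Stain intensity also conceals composition. Measure calcium and phosphate colorimetrically in acid extracts and divide their molar amounts.

Laboratories disagree in their results, so pilot both sources with both donors and cell-free wells, sampling around exchanges. If the ratio falls well short of 1.63, treat precipitation as the likeliest cause, lower the dose and identify the phase by diffraction. If cell-free deposits appear or mineral is absent, adjust the dose. If phosphate holds steady and only cells produce bone-like mineral, start the screen.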